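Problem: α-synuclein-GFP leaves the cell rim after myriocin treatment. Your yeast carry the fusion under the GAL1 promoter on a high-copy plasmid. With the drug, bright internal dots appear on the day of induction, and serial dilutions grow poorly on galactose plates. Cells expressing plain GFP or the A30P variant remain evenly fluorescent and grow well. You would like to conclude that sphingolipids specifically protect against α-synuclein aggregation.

Add a membrane-targeted control first. Sphingolipid disruption can make even harmless anchored GFP punctate and toxic, which your largely soluble controls cannot reveal.

Fuse Ras2's last nine residues to GFP's extreme C terminus, keeping your vector and promoter. Confirm rim localization, comparable abundance and normal growth without drug. Treat every construct, scoring puncta at six hours and, separately, growth at three days. Divide treated growth by untreated growth for each. If anchored GFP responds like α-synuclein, report general mishandling of membrane-targeted proteins. Only a response beyond anchored GFP's might be specific.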